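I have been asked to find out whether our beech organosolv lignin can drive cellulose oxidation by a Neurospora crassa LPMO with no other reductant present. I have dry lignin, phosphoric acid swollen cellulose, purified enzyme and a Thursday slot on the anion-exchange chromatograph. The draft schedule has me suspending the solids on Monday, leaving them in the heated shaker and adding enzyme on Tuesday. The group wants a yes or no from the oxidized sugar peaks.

A quick "no" from that schedule could blame the lignin for my handling. A warm day in buffer with cellulose can lower the later yield, even though nothing leaves the tube. I might have expected soaking to help, since soluble phenolics seem to carry electrons to the enzyme. But the solid apparently replaces them poorly, and once soaked and washed it supports only traces of product. Why an intact mixture suffers is unsettled, as either solid might change.

So I need fresh lignin, cellulose and enzyme to go in together.

On Monday I will only weigh 10 mg of lignin per tube and leave it dry and unwashed. Given a choice of batches, I will take one with low molecular weight and plenty of free phenolic groups.

On Tuesday I will make each tube up to 1 mL with pH 5 buffer, 20 mg of cellulose and 0.5 mg of LPMO, keeping both liquid and solids. The gap between wetting and enzyme must be brief and the same throughout. If the enzyme is late, everything waits. I will include no-enzyme and no-donor blanks and a 1 mM ascorbate reference, then shake for 24 hours at 50 °C, provided our enzyme tolerates that.

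On Thursday I will look for oxidized peaks above both blanks. Ascorbate should give more product and a few peaks of its own, so falling short of it is no failure. If we need to locate the donor activity, I can assay whole lignin, extract and washed solid separately.

The evidence on timing is thin and labs differ, so I should check it here. I will run replicate held and fresh tubes, with equal time after enzyme addition, and divide the held blank-corrected oxidized peak area by the fresh one. Only a ratio near or above one would justify the draft schedule.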